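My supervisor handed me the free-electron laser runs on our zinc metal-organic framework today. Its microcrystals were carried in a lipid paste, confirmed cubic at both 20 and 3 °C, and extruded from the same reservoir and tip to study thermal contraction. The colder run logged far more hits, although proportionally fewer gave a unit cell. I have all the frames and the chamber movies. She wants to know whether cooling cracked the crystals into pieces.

Before blaming cracks, I should check the paste. Cold can stiffen it so that it extrudes fatter and clumps under pulses that normally sever it. The extra thickness could roughly double hits, with more shots catching several crystals and failing to index.

That explanation is little tested, so I'll average dozens of beam-on diameters at the interaction point for each run and inspect failures for multiple lattices. Then I'll compare indexed frames per recorded frame. A fatter stream with overlaps and higher overall yield would explain these runs without any cracking.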